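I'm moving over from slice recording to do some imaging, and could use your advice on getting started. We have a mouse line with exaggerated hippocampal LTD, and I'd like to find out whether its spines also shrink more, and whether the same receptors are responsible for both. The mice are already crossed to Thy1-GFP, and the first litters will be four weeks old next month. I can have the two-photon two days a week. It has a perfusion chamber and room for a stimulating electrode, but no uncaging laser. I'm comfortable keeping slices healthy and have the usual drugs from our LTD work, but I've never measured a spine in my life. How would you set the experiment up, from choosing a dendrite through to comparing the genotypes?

I'd start with chemical LTD in acute slices, using 20 µM NMDA for three minutes, because it reaches every spine you image. First confirm with field recordings that your phenotype holds with this protocol. If it is mGluR dependent, use 50 to 100 µM DHPG for five to ten minutes instead. If it only appears with electrical induction, give 900 pulses at 1 Hz within about 20 µm of the dendrite, accepting that many spines won't be activated.

Choose an isolated secondary apical dendrite in CA1 stratum radiatum, running flat, 40 to 80 µm deep and free of beading. Check expression in your first litter, since labeling can be sparse at four weeks. Image at 910 to 920 nm with a high NA water objective, roughly 0.1 µm pixels and 0.5 µm steps, using minimal power and avoiding saturation. Let the slice settle at 30 to 32 °C, then take stacks every five minutes through a 20 minute baseline and an hour after induction. Leave several microns above and below for drift.

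In Fiji, register the stacks and measure background-subtracted, integrated head fluorescence from sum projections as your proxy for volume. Divide by nearby shaft brightness, then normalize to baseline. Pick 20 to 30 spines per slice from the baseline images alone, and use the mean change at 40 to 60 minutes as your endpoint.

Spend your first sessions on untreated slices until the average stays within about 5%, then establish shrinkage in wild types. Compare littermates blind and interleaved, treating the animal as your replicate. Six to eight per genotype is a reasonable starting estimate.

Finally, add antagonists, ideally recording fields alongside, since a drug can block LTD and spare shrinkage. NMDA-induced shrinkage needs agonist binding to GluN2B but not ion flux, so 50 µM D-APV should prevent it and MK-801 should spare it. To test GluN2B, use the glutamate-site competitor conantokin-G at 2 µM, for 40 minutes before recording and throughout. Allosteric inhibition with Ro 25-6981, and possibly ifenprodil, leaves shrinkage intact and could make you wrongly rule GluN2B out. Conantokin-G's selectivity isn't fully established, so confirm genetically if the subunit claim is central.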